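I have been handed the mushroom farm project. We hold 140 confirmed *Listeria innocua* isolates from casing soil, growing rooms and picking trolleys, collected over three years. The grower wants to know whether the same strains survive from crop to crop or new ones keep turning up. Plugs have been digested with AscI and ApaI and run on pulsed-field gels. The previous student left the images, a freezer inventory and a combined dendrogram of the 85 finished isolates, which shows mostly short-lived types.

Before trusting that tree, I need to know why 55 isolates are unfinished. Some *L. innocua* clones cut well with AscI but never give a usable ApaI pattern. If "finished" means having both profiles, an entire resident strain could be missing, perhaps the commonest one. The farm would then look more diverse and less persistently colonised than it is.

So my main job is to restore every isolate with a good AscI lane. I will cluster those lanes alone, with Dice similarity, UPGMA and 1.5% position tolerance, and group the indistinguishable ones.

Each failed ApaI digest gets one more attempt from a fresh plug, beside a strain I know ApaI cuts. Our XbaI-digested marker says nothing about that enzyme. If the control fails, I fix the run, and if neither enzyme works on an isolate, I suspect its plug. If the control cuts and the plug digests with AscI but again resists ApaI, I enter "ApaI non-typeable", stop and keep the isolate.

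A pulsotype will then be the AscI pattern plus either the ApaI pattern or that entry. Digests never attempted stay "not tested". I must check that the software retains isolates without ApaI bands, and flag typeable and non-typeable isolates with the same AscI pattern as possibly related.

Failing alike does not make isolates identical, so I will send representatives from different rooms and years for genome sequencing. MLST would lend support, but can be coarser than AscI.

I am fixing persistence now as recurrence on the farm over at least six months. I will mark single-enzyme calls and tell the grower that repeated delivery in casing soil could also produce recurrence.

The evidence for this behaviour is narrow and comes from dairies, so I will tabulate our failures by AscI type and by run. Following a type points to the strain, while following a run points to technique. Finally, I will compare my persistence list with an AscI-only list and account for anything lost.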